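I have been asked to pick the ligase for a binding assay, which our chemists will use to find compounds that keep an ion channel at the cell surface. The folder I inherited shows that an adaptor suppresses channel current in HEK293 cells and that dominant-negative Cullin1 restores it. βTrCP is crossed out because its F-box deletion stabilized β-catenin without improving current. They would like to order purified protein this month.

I need a βTrCP1/βTrCP2 double knockout before I choose any protein. The deletion construct can protect a control and leave a dependent target suppressed at every dose tried, so another titration would not justify that crossing-out. Evidence for such misses comes from one adaptor, and I cannot guess the odds for ours, but a wrong choice would misdirect all the chemistry.

After sequencing every allele, I will stably restore each paralog on its own. That also tells me which to buy, since they need not be equivalent. HIV-1 Vpu, for instance, leans on βTrCP2.

For each line, I will divide current without adaptor by current with it. A ratio that sinks toward one and rebounds with add-back puts βTrCP back on the order form. I also want our adaptor's ligase-binding mutant in those cells. It should match wild type in the knockout, though a remaining gap could reflect another lost partner.

If suppression survives in the verified knockout while a known dependent target is rescued, I will look at other F-box proteins.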